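A rule fitted to one class of things makes other classes look deceptively similar to it.

Vessel-tracing software that learned from photographs of eyes and chick membranes can draw a single thick vessel in fluorescent skin images as many small ones, possibly because it is unused to that width and texture. Branch counts come out far too high.

Electrophysiologists locate cortical layers by the depth at which slow waves change sign. In anaesthetised two-week-old rats, immature middle layers leave deep currents dominant, so the change lies deeper than in adults. The adult rule assigns it to the wrong layer.

**Exercise**

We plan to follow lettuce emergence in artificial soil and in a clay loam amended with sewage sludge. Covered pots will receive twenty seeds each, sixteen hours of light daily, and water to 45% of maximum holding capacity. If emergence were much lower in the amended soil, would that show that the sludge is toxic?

**Solution**

No. Like the software and the landmark, the watering rule has left the class it suits. A percentage that supplies ample water in artificial soil can leave little available in the fine pores of a clay loam. Seeds may simply be slow to take up water, making the sludge look harmful. For lettuce this is a suspicion, which needs testing.

Soils should be compared at equal suction. Measure retention curves, including one for unamended clay loam as a further control. Bring all three to about −40 hPa (pF 1.6), a workable value in earthworm tests, for which natural soils can need 65–80% of capacity. Keep some pots at 45% too. If dryness is responsible, emergence should recover in the wetter pots despite the sludge.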